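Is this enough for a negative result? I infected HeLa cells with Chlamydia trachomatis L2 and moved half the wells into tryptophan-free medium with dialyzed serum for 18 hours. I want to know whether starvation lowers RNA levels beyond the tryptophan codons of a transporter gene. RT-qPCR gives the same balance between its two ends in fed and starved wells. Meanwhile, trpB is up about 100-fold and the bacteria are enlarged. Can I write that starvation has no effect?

You can only report no polarity detected under medium-only limitation. Withdrawal can induce trpRBA and persistence without causing downstream transcript loss even in ytgCR, which responds to harsher starvation. Residual host tryptophan is the suspected, unproven reason.

Repeat with 120 µM indolmycin in tryptophan-free medium from 8 to 28 hours after infection, alongside replete and tryptophan-free vehicle controls. Confirm with titrated interferon-gamma. Before trusting a flat ratio, require a positive control for polarity itself, such as ytgD:ytgA falling below its replete value. Evidence for this treatment difference is thin, so compare the arms yourself.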